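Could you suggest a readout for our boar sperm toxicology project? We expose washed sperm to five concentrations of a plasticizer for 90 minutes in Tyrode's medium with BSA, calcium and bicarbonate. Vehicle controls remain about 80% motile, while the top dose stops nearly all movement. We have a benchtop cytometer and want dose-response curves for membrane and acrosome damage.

Use a fixable viability dye, fix the sperm, and separate them before cytometry. Your medium encourages motile cells to agglutinate. With ordinary live staining, the gate would discard those clusters and overstate both kinds of damage in your controls. An immobilizing dose releases living cells, so it could even look protective.

1. Record total motility at every dose.
2. Give one million sperm in 1 mL of Dulbecco's PBS 1 µL of fixable red dye for 30 minutes in darkness.
3. Add 145 µL of 16% paraformaldehyde, then wash.
4. Treat with 1% Triton X-100 for 10 minutes, wash, and take up in 133 µL of Accumax.
5. Stain with FITC-PSA at about 37.5 µg/mL for 10 minutes, add 200 µL of Accumax, and run.

Low red signal means the membrane was intact, and low green means acrosome loss. This recipe comes from stallions, so validate it for boars. Titrate the lectin, confirm dispersal microscopically, and check that control integrity falls no more than a few points below motility.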